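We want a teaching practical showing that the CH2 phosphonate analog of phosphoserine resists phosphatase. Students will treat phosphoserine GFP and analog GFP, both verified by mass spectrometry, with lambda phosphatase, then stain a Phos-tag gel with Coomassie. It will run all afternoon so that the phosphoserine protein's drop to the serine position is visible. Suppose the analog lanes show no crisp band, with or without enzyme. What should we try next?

You are asking one set of conditions to make two comparisons, and you chose it for only one of them. A substitute that mimics a molecule in one respect needn't mimic it in a separation, so conditions that flatter the original may obscure the copy. Your afternoon run serves the phosphoserine lanes. The analog lanes could leave students thinking that the protein had degraded, and leave you remaking perfectly good material.

The particular behaviour has to be learned, because pKa reasoning points the wrong way. Rather than binding weakly and shifting a little, as that argument predicts, analog GFP can shift much further up than phosphoserine GFP, and prolonged electrophoresis leaves it diffuse. We don't know why, and there is too little evidence to promise a spacing at your site.

Before loading more or running longer, give the class two gels. Keep the long one for the loss of real phosphate. For the analog, rehearse with an 8% gel at 25 mA for 100–120 minutes, with untreated standards of all three forms, and trim the time further if it smears. Tell students that serine and phosphoserine will share a band on this gel, and have them score the high band, which should survive the enzyme.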